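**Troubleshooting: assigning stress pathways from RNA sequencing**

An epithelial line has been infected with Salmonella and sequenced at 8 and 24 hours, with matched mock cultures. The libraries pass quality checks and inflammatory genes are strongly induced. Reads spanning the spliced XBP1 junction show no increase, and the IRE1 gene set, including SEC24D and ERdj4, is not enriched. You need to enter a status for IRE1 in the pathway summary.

**Likely error:** The customary entry is "inactive", but junction counts and XBP1 targets share a blind spot. Both require RTCB to ligate what IRE1 cuts. RTCB can drop during infection, and neither readout detects IRE1 kinase signalling to JNK. Deeper sequencing will not fix this.

**Remedy:** Enter "undetermined" until you have protein data.

1. Repeat the infection, harvesting with phosphatase inhibitors at about 1, 4, 8 and 24 hours. Keep the first harvest, because phosphorylation may weaken later.
2. Immunoblot Ser724-phosphorylated and total IRE1. Express phospho/total as a fold change over mock from the same hour.
3. Measure RTCB and phospho/total JNK. Use independent IRE1 siRNAs to authenticate the IRE1 band and test whether JNK activation depends on it.
4. Enter "active" if phosphorylation reproducibly rises beyond replicate noise, ideally with IRE1-dependent signalling. Give splicing its own column, since phosphorylation does not prove cleavage.

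**Caution:** Evidence for this mismatch is narrow, and laboratories report differing outcomes. Check whether your infected cells can splice when challenged with tunicamycin.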